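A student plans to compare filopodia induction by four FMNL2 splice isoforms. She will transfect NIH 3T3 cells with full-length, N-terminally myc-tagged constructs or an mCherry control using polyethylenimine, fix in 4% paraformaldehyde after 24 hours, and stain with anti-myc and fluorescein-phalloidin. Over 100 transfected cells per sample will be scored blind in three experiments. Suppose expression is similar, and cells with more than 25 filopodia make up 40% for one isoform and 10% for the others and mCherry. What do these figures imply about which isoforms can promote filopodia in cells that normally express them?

I'll follow an FMNL2 molecule from the ribosome. Normally its first methionine is removed, exposing glycine 2, and N-myristoyltransferase attaches a myristate there. That lipid, together with binding to Cdc42, helps hold the protein at the plasma membrane, where it is released from autoinhibition and elongates actin filaments into protrusions.

With myc in front, that glycine is no longer at the N-terminus, so the enzyme cannot modify it. The tag's small size is no help, because the loss is essentially complete. For the next 24 hours the protein accumulates and can fold normally, but it lacks its anchor and probably remains largely cytosolic. At fixation it stains well with anti-myc, so similar expression tells me nothing about whether it could reach its site of action.

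Could the defect cancel out because all four constructs share it? Only if they depend equally on myristate, and I can't assume that. An alternatively spliced region could weaken autoinhibition or supply another means of membrane binding, allowing one isoform to work without the lipid while the others fall to baseline. Since membrane targeting is central to the activity of full-length FMNL2, this could account for the whole gap between 40% and 10%. The mCherry control cannot distinguish an inactive isoform from a disabled one.

I read the figures as showing that one isoform can induce filopodia when overexpressed in 3T3 cells without its native N-terminus. They do not show that it alone does so in cells that normally express these proteins, and the other three may well be false negatives. She should repeat the comparison with untagged constructs, or C-terminally tagged ones checked against them, alongside G2A mutants, and examine membrane localization. Isoform-specific depletion and rescue in cells that express them would then test their native roles.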